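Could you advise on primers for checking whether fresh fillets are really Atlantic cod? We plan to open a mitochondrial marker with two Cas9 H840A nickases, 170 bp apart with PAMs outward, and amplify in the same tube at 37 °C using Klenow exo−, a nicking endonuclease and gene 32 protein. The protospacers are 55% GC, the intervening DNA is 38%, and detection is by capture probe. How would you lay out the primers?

Start from the fact that your polymerase travels from one protein-bound site toward another. When the protein ahead doesn't yield, the new strand is missing its far end, which is just where the return primer would normally land.

Cas9 appears to behave this way toward Klenow. Each first-round strand then offers the other primer only sequence from between the protospacers. Your GC-richer flaps would flatter an overall Tm while contributing nothing to that pairing, and gene 32 protein makes it weaker still. Real cod could fail to amplify and be reported as a substitute.

Begin each primer with the nicking tail, then complement protospacer positions 16 to 1, where 1 is farthest from the PAM. This segment's Tm is of little consequence. Carry on along the same strand past position 1 until this 3′ overhang, entered by itself into a nearest-neighbor calculator, exceeds the empirical threshold of 50 °C. With your AT-rich interior, expect to need around 25 overhang bases on each primer.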